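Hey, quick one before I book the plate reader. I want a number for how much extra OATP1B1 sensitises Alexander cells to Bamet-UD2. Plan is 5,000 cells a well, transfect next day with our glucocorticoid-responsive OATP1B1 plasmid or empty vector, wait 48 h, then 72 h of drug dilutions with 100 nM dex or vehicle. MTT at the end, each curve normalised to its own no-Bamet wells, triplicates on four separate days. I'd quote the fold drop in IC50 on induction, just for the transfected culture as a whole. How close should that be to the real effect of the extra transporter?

Dexamethasone does more than switch on the plasmid. In hepatoma cells it can alter growth, MTT reduction, endogenous transporters and the threshold for apoptosis. Normalising each curve to its own no-Bamet wells removes the baseline growth and metabolic effects, but leaves any real change in drug sensitivity. That change would need to rival the transporter's effect to mislead, whereas at 100 nM it is likely to be modest and, with a platinum drug, more often protective. The empty-vector pair measures it directly, with matched transfection stress and solvent. Competition for OATP1B1 should be negligible at this concentration.

Timing could reduce the shift somewhat. Dexamethasone and drug arrive together, so the transporter takes perhaps 12 to 24 hours to build up while the plasmid is gradually being diluted. Most of the 72-hour exposure still follows induction, however. Untransfected cells and leaky basal expression also limit the shift, but both properly belong in a figure describing induction in the whole culture.

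Six days of growth could bring untreated wells to confluence and compress the MTT signal. This would tend to raise the IC50 in both arms, so much of it should cancel in the ratio unless the wells are badly overgrown.

The fold drop should therefore be a fair estimate of the extra transporter's effect in this culture under this schedule, probably within ordinary day-to-day IC50 scatter. The plate reader can be booked. Report the vehicle IC50 divided by the dexamethasone IC50 alongside the same ratio for empty vector, and divide the first by the second if the latter departs from one.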